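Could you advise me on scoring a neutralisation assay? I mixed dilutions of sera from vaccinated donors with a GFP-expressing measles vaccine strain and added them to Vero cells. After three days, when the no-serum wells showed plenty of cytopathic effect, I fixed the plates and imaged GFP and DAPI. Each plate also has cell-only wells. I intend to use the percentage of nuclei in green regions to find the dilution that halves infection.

Add a measurement of fusion before fitting titres. Measles virus forms syncytia, and dying ones may stay attached after losing GFP. Your percentage would treat their nuclei as uninfected, probably most often in the no-serum wells, making the sera look weaker.

Using only DAPI, group tightly packed nuclei into clusters. Choose spacing and size cutoffs that capture syncytia you have marked by eye but almost nothing in equally dense cell-only wells. For every dilution, report syncytia beside GFP area and cell number. Fading varies between systems, so overlay the channels to see how many of your clusters are dark.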